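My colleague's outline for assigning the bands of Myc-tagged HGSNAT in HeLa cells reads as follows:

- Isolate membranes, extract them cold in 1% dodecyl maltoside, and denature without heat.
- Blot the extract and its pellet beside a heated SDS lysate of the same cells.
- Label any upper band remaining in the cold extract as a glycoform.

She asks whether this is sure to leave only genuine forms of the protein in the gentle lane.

The last step treats survival in the cold extract as proof of a glycoform. Gentle preparation yields more of the glycosylated 62 kDa monomer, but the band about 25% higher, probably an aggregate, can appear even without heating. Keep all three lanes, load equal cell equivalents, and judge how the proportions change. If the upper band gains at the monomer's expense in the heated lysate, suspect aggregation. If it stays unchanged, run a glycosidase digest beside an identically incubated no-enzyme control, and call it a glycoform only if the bands converge.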